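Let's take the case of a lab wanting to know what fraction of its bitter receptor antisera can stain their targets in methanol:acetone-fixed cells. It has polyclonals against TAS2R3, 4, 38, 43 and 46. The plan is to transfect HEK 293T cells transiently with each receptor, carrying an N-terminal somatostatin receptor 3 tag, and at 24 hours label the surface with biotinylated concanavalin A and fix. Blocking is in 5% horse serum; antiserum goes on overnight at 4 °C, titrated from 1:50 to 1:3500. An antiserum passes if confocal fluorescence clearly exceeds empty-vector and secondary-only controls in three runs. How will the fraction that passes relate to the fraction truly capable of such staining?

I'm asking what could make a capable antiserum fail, or an incapable one pass. My first thought is that the target might be missing, since a failed transfection looks just like a useless antiserum. To change the tally, though, a receptor would have to be nearly absent run after run. HEK 293T cells transfect readily, 24 hours is a normal expression time, and the somatostatin receptor tag is a standard aid to getting bitter receptors expressed at the surface. Confocal imaging needs only a minority of bright cells. Even receptor retained inside would be accessible, because methanol:acetone permeabilizes. I think this is an unlikely source of error, though staining for the tag would confirm expression behind any negative.

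Next I wonder about concanavalin A, which can bind antibody glycans and might hold immunoglobulin at the cell surface. That would happen equally in empty-vector cells, so it shouldn't create a pass. To hide a real signal it would have to rival staining of an overexpressed protein across the whole dilution series, which seems unlikely after blocking with glycoprotein-rich serum.

The fixative could destroy an epitope, but then the antiserum really can't stain cells fixed this way, and failing it is correct.

I therefore expect the passing fraction to match the truly capable fraction closely, most likely exactly for these five, with each antiserum counting for 20 percentage points. That result applies to transfected, methanol:acetone-fixed cells, and sensitivity to native receptor levels in tissue would be a separate question.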